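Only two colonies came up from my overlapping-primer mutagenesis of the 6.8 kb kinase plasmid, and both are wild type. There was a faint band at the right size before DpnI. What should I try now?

I would redesign the primers. Your colonies are probably surviving template, and the real problem is weak amplification, because fully overlapping primers tend to anneal to each other. The faint band could even have been the template itself.

1. Use partially overlapping primers, with the mutation in a shared 15 to 20 bases at the 5′ ends and 15 to 20 unshared bases at each 3′ end.

2. Run 25 cycles with Q5 or a similar enzyme, 5 ng of template and a 3.5 minute extension. Try an annealing gradient, adding 3% DMSO if the sequence is GC-rich.

3. Run 5 µL beside a no-polymerase control, and proceed only if your band is clearly stronger.

4. Digest both with DpnI for one to two hours at 37 °C, then transform 2 to 5 µL into cells giving at least 10⁸ colonies per µg. Include 10 pg of intact pUC19 to check the cells.

5. Sequence three or four colonies if they clearly outnumber the no-polymerase control, then confirm the whole kinase insert.

If amplification stays poor, use back-to-back primers followed by phosphorylation and ligation, or amplify two halves for Gibson assembly. If a strong product and good cells still give nothing, grow at 30 °C in case the mutant is toxic.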